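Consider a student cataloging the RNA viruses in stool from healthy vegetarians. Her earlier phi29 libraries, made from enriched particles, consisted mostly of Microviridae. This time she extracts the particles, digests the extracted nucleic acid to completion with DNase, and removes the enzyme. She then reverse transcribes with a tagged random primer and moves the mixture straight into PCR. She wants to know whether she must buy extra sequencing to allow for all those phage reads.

When would we worry? If single-stranded DNA reaches that reaction, reverse transcriptase can copy it, and leftover primer can supply the second tag during PCR. Microviridae can then dominate as they do after phi29, although laboratories report mixed results. But notice when she added DNase. The capsids were already open, so their DNA was destroyed, and neither enzyme has those genomes to copy. She should expect few Microviridae reads and budget for an ordinary RNA virome. Her routine control without reverse transcriptase, tested by Microviridae PCR, will check the digestion.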